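Tag fluorescence and blots are used to decide whether a zinc-finger protein preparation is fit for DNA-binding selections. They establish that protein was made. For reasons still unknown, many preparations that look good by both measures never produce a binding motif.

Depth measurements serve a similar purpose for molded microchannels. In a polymer composite that softens in water, however, a channel can pass inspection and then flatten considerably during soaking and sealing. In both cases, approval comes before the demanding step.

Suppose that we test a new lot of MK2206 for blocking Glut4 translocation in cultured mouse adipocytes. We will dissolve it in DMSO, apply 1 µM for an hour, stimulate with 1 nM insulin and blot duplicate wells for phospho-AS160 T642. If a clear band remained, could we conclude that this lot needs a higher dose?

Here too, an interim sign is being read as finished performance, which overlooks anything else that must go right. The band, like expressed protein or an open channel, may overstate what works. We could therefore condemn a good lot.

Substantial T642 phosphorylation can accompany a complete translocation block by MK2206, so erasing the band can mean overdosing. The cause is unknown and other laboratories' experience is mixed. Check as follows.

1. Treat starved HA-Glut4-GFP cells with vehicle or 0.01 to 10 µM drug for an hour, then for 30 minutes with or without insulin.
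2. Stain surface HA without permeabilizing, and measure HA/GFP in three experiments.
3. Choose the lowest dose leaving at most 10% of the insulin-induced rise, whatever the blot shows.
4. Confirm that resistant Akt2-W80A, near endogenous levels, restores the response at that dose.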